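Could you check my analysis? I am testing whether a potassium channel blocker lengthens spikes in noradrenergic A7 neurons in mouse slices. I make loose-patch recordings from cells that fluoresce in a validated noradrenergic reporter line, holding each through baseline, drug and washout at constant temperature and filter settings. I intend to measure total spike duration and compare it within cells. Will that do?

Ordinary and noradrenergic spikes can overlap in duration while differing in how late the trough falls relative to the first phase. That matters when waveform must identify the cell, and you would then divide trough time by zero-crossing time, both taken from onset. Your cells are identified by fluorescence, and duration is simply the outcome you care about.

Go ahead with the paired comparison. Average the spikes in each condition, define their start and end consistently, calculate each cell's change from baseline, and check for recovery during washout.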